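A voltage dye can look twice as sensitive as it really is. Calibrate it with potassium steps while assuming too much sodium and chloride permeability, and the calculated voltage range shrinks. The fitted sensitivity rises to compensate, along a perfectly smooth curve.

NMR analysis of fat can likewise report a crystal form that is absent. Each form is allotted one decay shape, and probably because one shape describes the real crystals poorly, another form's term collects the leftovers. Both fits turn a bad assumption into a result.

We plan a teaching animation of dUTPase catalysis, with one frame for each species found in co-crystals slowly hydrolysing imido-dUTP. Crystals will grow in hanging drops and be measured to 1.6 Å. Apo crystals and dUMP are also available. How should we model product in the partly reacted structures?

The product pose is our assumed input, like the permeabilities or decay shapes. Added dUMP can relax, while product born in the crystal can remain in its inverted pose without ordered metal or leaving group. The wrong choice strands one oxygen's density, inviting a false pentacovalent frame. This rests on one enzyme, so compare both preparations.

1. Make the reference by ageing identical analogue co-crystals, without replenishment, sampling beyond four days.
2. Confirm that omit maps retain the monophosphate but lack the β- and γ-phosphates.
3. Build it from density in several crystals, and see whether it or soaked dUMP fills the extra peak.
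4. Refine substrate and aged product as tetrahedral species with occupancies summing to one.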